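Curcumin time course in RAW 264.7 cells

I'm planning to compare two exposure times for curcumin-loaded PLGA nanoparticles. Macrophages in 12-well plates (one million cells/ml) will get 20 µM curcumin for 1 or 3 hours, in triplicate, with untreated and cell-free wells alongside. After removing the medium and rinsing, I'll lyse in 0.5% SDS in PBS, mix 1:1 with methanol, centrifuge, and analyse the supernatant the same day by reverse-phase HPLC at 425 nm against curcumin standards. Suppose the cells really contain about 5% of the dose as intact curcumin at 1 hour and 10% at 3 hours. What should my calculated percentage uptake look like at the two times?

You should calculate close to 5% at 1 hour and 10% at 3 hours, perhaps slightly less, with the twofold rise preserved.

Losses during extraction would have to be large, or differ between the times, to alter that picture, and neither is likely. SDS disrupts membranes and unfolds binding proteins, while detergent and 50% methanol readily dissolve this little curcumin and draw it out of small particles, leaving little in the pellet. Curcumin degrades in plain neutral buffer, but micelles and methanol protect it, so same-day analysis of samples kept out of bright light should lose little. Any modest proportional loss also applies to both times: 90% recovery, for example, would give 4.5% and 9%.

Assuming 1 ml of medium, each well receives 20 nmol, so the cells contain about 1 and 2 nmol. Multiply the HPLC concentration by the full extract volume, including the methanol, subtract the amount found in the cell-free wells, and divide by the dose. Both amounts are comfortably measurable at 425 nm.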